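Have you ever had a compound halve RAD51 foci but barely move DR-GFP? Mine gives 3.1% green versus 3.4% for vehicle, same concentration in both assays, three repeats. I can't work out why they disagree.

The two can disagree, because foci are a snapshot of RAD51 accumulation, while DR-GFP totals completed repair over two or three days. I'd treat 3.1% versus 3.4% as no clear effect. My first bet is exposure, since a compound can work during a short foci experiment yet decay, or be added too late, to cover I-SceI cutting. Test this by incubating it in culture for the length of your reporter assay, then using that medium in the foci assay beside fresh compound. If activity fades, dose from the time of transfection and replenish every 12 to 24 hours.

Next is cell cycle. Fewer S/G2 cells means fewer RAD51-positive cells, and a transient shift could barely affect the reporter. Give a 30-minute EdU pulse just before damage and score foci only in EdU-positive nuclei. If the difference disappears, that is your explanation.

Third, the foci may be smaller or later but still functional. Dimmer foci fall below a counting threshold, and reduced RAD51 loading may suffice for one I-SceI break while falling short after irradiation. Measure intensity as well as number at 2, 4, 8 and 24 hours, with gamma-H2AX to check that the initial damage is equal. If the assays use different cell lines, do this in the DR-GFP line, since drug sensitivity can differ too.

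I'd start with that time course, including EdU and an aged-medium arm, as it tests all three ideas together. In the next reporter run, add a dose series, normalize to transfection efficiency, and include BRCA2 or RAD51 siRNA, which should cut GFP severalfold.

Also run compound and vehicle without I-SceI, matching dose and duration. Though less likely, your compound could turn reporter cells green without the nuclease, masking a real drop. If background rises appreciably, the comparison is confounded, and subtraction gives only a rough estimate. Remeasure at 24 hours with a pre-cut, non-replicating HR reporter plasmid and its donor, normalized to an intact reporter under each treatment. A drop there supports, but doesn't prove, inhibition at chromosomal breaks.

If foci and reporter still disagree, use olaparib sensitization or a Cas9 knock-in assay as an independent test. Until then, I'd describe the compound as reducing RAD51 foci and hold off calling it an HR inhibitor.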